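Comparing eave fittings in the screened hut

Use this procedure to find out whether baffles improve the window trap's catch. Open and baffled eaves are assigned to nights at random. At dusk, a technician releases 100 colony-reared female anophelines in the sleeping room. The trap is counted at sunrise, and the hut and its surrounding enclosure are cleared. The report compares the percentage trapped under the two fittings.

1. Note how the mosquitoes got indoors. When wild ones must enter unaided, baffles may exclude some and raise the trap's share without increasing its catch. Here they are released inside, so that concern is absent.
2. Divide each trap count by 100. With this fixed denominator, a higher percentage means more captures.
3. Compare fittings as usual, treating nights as replicates because each batch shares conditions.
4. Check your confidence interval before recommending baffles, because their effects have been inconsistent across labs.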